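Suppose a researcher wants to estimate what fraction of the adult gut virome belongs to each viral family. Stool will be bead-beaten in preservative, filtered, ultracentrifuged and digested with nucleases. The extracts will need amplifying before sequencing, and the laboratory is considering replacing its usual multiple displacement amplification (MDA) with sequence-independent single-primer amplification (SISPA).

**Should the change be expected to reduce the Microviridae share?**

It can't be counted on. MDA's phi29 polymerase favors small ssDNA circles, but SISPA also recovers ssDNA viruses, even without second-strand synthesis. Both can give about nine-tenths Microviridae reads. With paired data from so few people, and findings that vary among laboratories, the researcher needs a local test.

**Would the same share from both methods prove it correct?**

It would not. SISPA might favor ssDNA too, or the extract might already be rich in Microviridae, naturally or through processing. Agreement can't separate these possibilities.

**What should determine how abundance is reported?**

An independent measurement should. Divide a few extracts between the methods. Before and after each amplification, measure the ratio of a resident Microviridae phage to a dsDNA phage by qPCR, with several short amplicons per genome. If neither method increases it, investigate the enrichment or the donors. If MDA alone does, favor SISPA but support abundance claims with unamplified material. If both do, report an unamplified measure.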